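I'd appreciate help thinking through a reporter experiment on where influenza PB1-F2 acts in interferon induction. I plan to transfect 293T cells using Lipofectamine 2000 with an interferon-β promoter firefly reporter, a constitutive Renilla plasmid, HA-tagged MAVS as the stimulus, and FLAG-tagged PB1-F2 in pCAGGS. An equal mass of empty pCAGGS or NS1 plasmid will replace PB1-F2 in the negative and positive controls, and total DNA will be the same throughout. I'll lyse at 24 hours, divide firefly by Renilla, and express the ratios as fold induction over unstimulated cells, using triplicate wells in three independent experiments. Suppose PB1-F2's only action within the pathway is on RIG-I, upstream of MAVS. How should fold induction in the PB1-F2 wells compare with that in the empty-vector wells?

Let's draw RIG-I, then MAVS, then TBK1 and IRF3, then the promoter. This mapping approach was built around readily transfected cells such as 293T, and relies on overexpressed MAVS assembling and signalling without upstream input. We have exactly those conditions. Interferon feedback could raise endogenous RIG-I, but without an added RNA agonist it should contribute little beside that strong stimulus.

We also rely on equal MAVS expression. Could making PB1-F2 reduce it and mimic inhibition? Total DNA and promoter load are matched by empty pCAGGS, leaving mainly the burden of translating a protein of about 90 residues. We would need a substantial fall in MAVS, beyond any general effect corrected by Renilla, to produce convincing inhibition. Nothing here makes that likely, and an HA blot alongside raw Renilla values would reveal it. NS1 deserves more caution as a control, since it acts largely at RIG-I and its suppression of host expression varies by strain, so it may inhibit MAVS-driven signal only weakly.

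Under your supposition, we expect strong and approximately equal fold induction with PB1-F2 and empty vector, because MAVS bypasses the inhibited step. A parallel RIG-I-stimulated arm would show that the PB1-F2 is active.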